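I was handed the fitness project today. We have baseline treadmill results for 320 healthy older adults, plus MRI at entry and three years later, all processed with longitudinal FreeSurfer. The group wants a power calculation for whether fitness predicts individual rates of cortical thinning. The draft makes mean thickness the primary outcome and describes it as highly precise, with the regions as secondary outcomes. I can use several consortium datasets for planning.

First I need the reliability of change, because an observed correlation shrinks by its square root. I can't assume that the mean escapes this. Averaging strips out real differences in thinning about as much as it strips out error, so it probably behaves like a middling or slightly better region.

I'll get slope variance S from comparable cohorts with four or more scans over more than four years, fitting percent-per-year slopes after removing nonlinear age, sex and scanner effects. For error E, I'll halve the variance of percentage differences between rescans taken days to weeks apart. Our visits each lie 1.5 years from their midpoint, so their squared deviations sum to 4.5. Reliability is therefore S/(S + E/4.5).

I'll calculate that for every outcome from several source cohorts, since one dataset's ordering won't carry over dependably. Then I'll multiply the hypothesised correlation by the square root of each estimate and report a range of power.

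If reliability were a quarter, the correlation would halve and we'd need roughly four times as many people. I should cost a later visit too.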